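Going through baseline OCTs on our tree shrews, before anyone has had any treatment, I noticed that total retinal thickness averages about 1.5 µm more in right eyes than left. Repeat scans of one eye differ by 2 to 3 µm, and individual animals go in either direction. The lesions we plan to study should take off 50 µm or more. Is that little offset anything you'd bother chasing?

No, I wouldn't chase it. The 1.5 µm offset is smaller than the difference between repeat scans, individual animals go both ways, and it is at most 3% of the lesion you expect. Even if it were a real average difference, it wouldn't change your conclusions.

Express each eye's result as change from its own baseline, which removes any fixed offset, and balance treatment between right and left eyes. Keep the scan location and segmentation method the same at follow up, and save those repeat scans as your estimate of measurement error. Repeatability of 2 to 3 µm is plenty for detecting a 50 µm loss, so go ahead with the study.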